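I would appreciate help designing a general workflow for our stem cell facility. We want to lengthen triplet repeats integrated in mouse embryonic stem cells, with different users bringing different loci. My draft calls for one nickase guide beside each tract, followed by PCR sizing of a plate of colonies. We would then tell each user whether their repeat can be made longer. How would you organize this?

A plate of unchanged clones could lead you to call a repeat unexpandable when another enzyme would lengthen it. In mouse embryonic stem cells, adjacent nicks give no detectable gains at 400-copy FXN or 60-copy TCF4 tracts, yet one wild-type Cas9 cut expands both. At FXN, a few percent of clones gain around 100–240 repeats and most are unaltered. TCF4 gains remain under about 30.

Build the workflow around cutting. Target 13 bp downstream for FXN or 14 bp upstream for TCF4. Elsewhere, begin by trying each side separately, since yields can vary severalfold. Precomplex 122 pmol of Cas9 with 230 pmol of guide, electroporate two million cells, move them from feeders to gelatin on day two, and pick on day ten.

Outcomes vary among laboratories, so begin each project with roughly 96 clones per condition: mock, wild-type and D10A with the same guide. Size them against parental DNA, confirm gains with long reads, and sequence the flanks. Move to production when gains are verified, and retire a guide only after about 300 cut clones show none.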